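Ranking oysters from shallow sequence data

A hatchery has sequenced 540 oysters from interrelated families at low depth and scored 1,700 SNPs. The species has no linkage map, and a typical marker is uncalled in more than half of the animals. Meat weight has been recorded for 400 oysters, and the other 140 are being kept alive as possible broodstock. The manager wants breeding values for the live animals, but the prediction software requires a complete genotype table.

Choose how to fill the table by how well it predicts meat weight. Hiding known calls and scoring their recovery can give a median R² near zero, which makes marker means look sufficient. Yet means pull every oyster toward the population average. Random forest imputation tends to gain most over them under heavy missingness, just where recovery is worst, possibly because faint signals of kinship add up across markers.

Retain markers up to about 70% missing, and impute all animals together without phenotypes. Starting from means, work from the most complete marker to the least, fitting 100 regression trees to its observed calls from the other markers and filling its gaps with unrounded predictions. After each pass, calculate sum((new − old)²)/sum(new²). At its first rise, keep the preceding table; otherwise finish at ten passes.

Run GBLUP on this table and the mean-filled one with identical, repeated cross-validation folds. Adopt whichever better predicts held-out weights, checking within families too. The evidence comes from crops, so this comparison must establish whether oysters benefit.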